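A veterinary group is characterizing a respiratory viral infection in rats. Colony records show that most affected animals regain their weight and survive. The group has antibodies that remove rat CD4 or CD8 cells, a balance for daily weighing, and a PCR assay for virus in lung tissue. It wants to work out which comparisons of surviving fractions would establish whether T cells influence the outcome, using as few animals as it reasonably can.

Let b be the probability of surviving with neither subset. Let x be the change from having CD4 cells alone, and y the change from having CD8 cells alone. Either can be negative, since T cells can injure tissue. Let I be the additional effect of having both, including mutual restraint. Then:

S(both depleted) = b

S(CD8 depleted) = b + x

S(CD4 depleted) = b + y

S(control) = b + x + y + I

Comparing control with double depletion yields only x + y + I. Negative x and y can cancel a positive I, making those groups match while both single depletions do worse. Four unknowns require four groups, so run all of them concurrently, giving controls isotype antibody.

Solving gives I = S(both depleted) − S(CD4 depleted) − S(CD8 depleted) + S(control). Independent binomial variances add, so its standard error is approximately √[Σ S(1−S)/n].

Three comparisons with control imply log-rank tests at 0.05/3. The double-versus-single tests need correction too. For 80% power with control survival near two thirds, allow about 25 rats per group to detect 20% survival after a single depletion, or 70–80 to detect 40%.

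The equations assume selective, lasting removal. Maintain dosing through recovery, and count targeted and untargeted cells in the lungs of a few reserved rats.

They also treat every survivor alike, however ill. Therefore weigh daily and assay survivors' lungs around week three. A survival shift in either direction warrants further work, while altered recovery or clearance alone suggests a role in resolution. Stopping requires all three confidence intervals to exclude effects of interest.

Finally, I identifies no mechanism. Replicate any reversal, look for increased injury without increased virus, and measure early IgG and circulating interferon gamma, which may fall with CD4 depletion.

The algebra shows only that reversal is possible. Support comes from one immunodeficient mouse model, while others behave differently, so check survival, weights and late virus across all four rat groups.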